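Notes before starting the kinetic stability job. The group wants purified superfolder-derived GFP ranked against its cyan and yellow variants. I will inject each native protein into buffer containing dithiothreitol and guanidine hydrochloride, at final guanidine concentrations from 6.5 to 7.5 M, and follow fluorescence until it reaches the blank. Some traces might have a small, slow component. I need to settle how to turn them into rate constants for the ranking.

The final guanidine concentration is what matters here: it never drops below 6.5 M. These proteins start native and end unfolded, in a solvent that keeps them so.

I do remember a trap with this family. When they are refolded out of hot urea with thiols, part of the fluorescence, typically 10–20% of what comes back, arrives slowly at the rate of chromophore maturation. Calling that folding probably mistakes chemistry for a conformational change. In that experiment, one compares the slowest rate with the recovery of an aliquot whose chromophore has been reduced with dithionite.

For maturation to add signal, though, there has to be folded protein lighting up. Nothing refolds in my cuvettes, and I am watching molecules that already fluoresce go dark. A slow component in that decay gives me no reason to prepare a reduced aliquot.

So I'll fit F = C + A exp(−kt), where C is the baseline, A the amplitude and k the unfolding rate, adding a second term if the residuals require it. Then I'll plot ln k against guanidine concentration and rank the three proteins at 7 M.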